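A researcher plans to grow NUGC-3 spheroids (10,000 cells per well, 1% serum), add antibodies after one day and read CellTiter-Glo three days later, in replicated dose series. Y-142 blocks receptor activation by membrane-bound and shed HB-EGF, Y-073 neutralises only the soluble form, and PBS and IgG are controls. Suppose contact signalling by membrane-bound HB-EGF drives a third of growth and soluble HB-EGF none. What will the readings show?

The antibodies are added after the spheroids have formed, so Y-142 must reach HB-EGF between cells that are already in contact. If it were excluded, contact signalling would continue and the experiment would give a false negative.

That is unlikely here. A spheroid of 10,000 cells is roughly 300–500 μm across, and IgG can diffuse over that radius in hours, against a three-day exposure. Binding to the outer cells can slow penetration at low doses, but higher doses should overcome this, and the outer layers, which are reached first, contribute most of the proliferation. Access may shift the curve towards higher concentrations without changing the overall pattern.

Y-142 should therefore lower luminescence in a dose-dependent way, levelling off at partial inhibition once contact signalling is blocked. Y-073 should give a flat curve at the level of the PBS and IgG controls, because the soluble HB-EGF that it neutralises contributes nothing to growth.

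The size of the fall depends on how much the controls grow. CellTiter-Glo measures ATP from all viable cells, including those present before treatment, so losing a third of the growth removes less than a third of the signal. For illustration, if controls double over the three days, fully blocked spheroids would reach about 1.67 times their starting value, or roughly 83% of control. If controls triple, the reading would be roughly 78%. Reading spare wells when antibody is added allows the starting signal to be subtracted, and net growth should then plateau near two-thirds of control.

A partial, saturating reduction with Y-142 and no change with Y-073 is the expected signature of growth supported by membrane-bound HB-EGF.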